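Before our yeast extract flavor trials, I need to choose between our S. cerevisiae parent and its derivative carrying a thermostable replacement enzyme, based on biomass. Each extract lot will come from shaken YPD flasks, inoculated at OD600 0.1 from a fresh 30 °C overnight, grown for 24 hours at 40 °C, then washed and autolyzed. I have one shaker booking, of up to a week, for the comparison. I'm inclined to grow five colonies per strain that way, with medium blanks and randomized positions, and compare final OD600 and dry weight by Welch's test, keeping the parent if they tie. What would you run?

Your comparison reproduces the way the extract lots will be grown, which answers most objections to it. Cells from a 30 °C overnight bring along enzyme made at the cooler temperature, so the parent may manage several divisions before heat limits it, masking a difference that serial passage at 40 °C would reveal. But every production flask will get that same head start. Passaging could therefore favor a strain for an advantage you would never collect. Likewise, a faster strain might be caught by the slower one before 24 hours, but that is when you harvest, so growth curves are unlikely to change your choice.

The derivative may also differ in a marker or an incidental mutation. That would matter if you wanted to credit the enzyme, whereas you are choosing between whole strains. Heat can alter cell size and clumping unequally, making the same OD600 represent different amounts of yeast, but washed dry weight already covers that. Evaporation and uneven shaker temperature should not favor either strain with matching flasks and randomized positions.

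Five cultures per strain give you a good chance of detecting a difference of about two standard deviations. If dry weights vary by 5%, which is only my guess, that means a gain of roughly 10%. A smaller benefit could be missed, but at flask scale, keeping the parent in that case costs little.

Run what you proposed. Grow five separate overnights per strain at 30 °C, inoculate at OD600 0.1, and harvest after 24 hours at 40 °C alongside your blanks. Apply Welch's test, letting dry weight decide if the measures disagree. Take the derivative if it is clearly heavier, otherwise keep the parent, and release the rest of the booking.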